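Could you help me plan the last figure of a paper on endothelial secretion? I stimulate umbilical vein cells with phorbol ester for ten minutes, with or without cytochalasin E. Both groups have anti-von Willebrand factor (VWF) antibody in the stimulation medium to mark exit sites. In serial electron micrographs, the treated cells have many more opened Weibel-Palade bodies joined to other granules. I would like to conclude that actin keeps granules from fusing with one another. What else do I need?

Antibody present during secretion traps VWF, and it can amplify the effect of a drug that also slows release. Cytochalasin alone leaves fused granules open for minutes without increasing cumulative fusion. Expect a large increase only with both, probably because retained cargo stalls clathrin-mediated membrane retrieval. Having antibody in both groups does not cancel this.

1. Run vehicle and drug, each with and without antibody during stimulation.
2. Fix, then label external VWF with antibody and 10 nm gold, without permeabilising.
3. In serial sections, score the fraction of fused granules clearly touching another granule. Contact is only a proxy for fusion.
4. Take the drug's own effect from the antibody-free pair. Subtract that difference from the difference with antibody to obtain the interaction.
5. Count attached clathrin-coated buds, which can accumulate when scission slows.

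If the increase needs antibody, report it as a consequence of obstructed release and drop the claim that actin selects fusion partners. If it survives, antibody does not explain it, although the drug could still impair release or retrieval.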